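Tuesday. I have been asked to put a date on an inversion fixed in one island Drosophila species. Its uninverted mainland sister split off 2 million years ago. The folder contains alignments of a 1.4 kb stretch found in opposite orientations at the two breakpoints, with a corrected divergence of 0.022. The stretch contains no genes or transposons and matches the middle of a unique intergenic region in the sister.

Could these copies be older than the inversion? That happens when a break separates existing tandem genes, and I would then take the date from the species tree, with divergence as an approximate maximum. But this is an arbitrary piece of spacer, present once in the closest relative, which is what staggered break repair leaves. The usual clock applies.

At 0.011 substitutions per site per million years, I get T = K/(2r) = 0.022/0.022 = 1 million years, comfortably after the split. I will report that with its uncertainty.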